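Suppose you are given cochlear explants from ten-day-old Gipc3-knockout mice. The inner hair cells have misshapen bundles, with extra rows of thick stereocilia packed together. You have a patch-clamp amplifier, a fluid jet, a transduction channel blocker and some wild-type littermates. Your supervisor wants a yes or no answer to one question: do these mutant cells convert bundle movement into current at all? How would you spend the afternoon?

Most of you would patch a cell and play a plain sinusoid through the jet, and that is the right choice.

You may remember that these very cells cause trouble when someone wants their maximum current. A sinusoid draws less from them alone than it does after an excitatory offset step, probably because a safe deflection doesn't reach every working channel. For that measurement you would put a step between two matching bursts and report both responses. But listen to what your supervisor asked. A clear response shows that a cell transduces, even if the cell could have given more.

So begin with a littermate, to confirm that the rig and solutions work. Then choose a mutant cell whose bundle has survived the dissection, establish a whole-cell recording, and hold it at a negative potential, say −80 mV. Bring a jet pipette with a 10–15 µm tip to within 1–3 µm of the bundle, aligned so that flow moves it toward and away from the tallest row.

Deliver three cycles at 40 Hz. Start gently and raise the drive only until a response stands well clear of the noise. Keep watching the bundle, since excessive force can separate the rows and cost you the signal. Repeat the burst several times and average the sweeps.

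What are you looking for? You want an inward current that grows on each excitatory half-cycle and shuts down on the opposite one. Apply your blocker and repeat the stimulus to make sure that you haven't recorded a movement artefact. Then do the same in cells from other animals.

When you write it up, give the amplitude as the response to that particular stimulus. If the current follows the sinusoid and the blocker removes it, tell your supervisor that the answer is yes.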